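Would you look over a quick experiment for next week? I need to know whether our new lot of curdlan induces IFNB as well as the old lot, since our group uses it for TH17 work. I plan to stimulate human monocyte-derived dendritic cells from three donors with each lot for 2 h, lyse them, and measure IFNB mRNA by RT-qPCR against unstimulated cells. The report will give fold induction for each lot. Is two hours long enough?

Yes, two hours suits this measurement, because IFNB mRNA peaks at about that time in curdlan-stimulated dendritic cells.

Brief stimulation becomes a problem when you go on to add naive T cells and treat their phenotype as typical of curdlan. Dendritic cells primed for only 3 h make too little active TGF-β available, so most of the resulting IL-17+ cells produce IFN-γ too, against about a fifth with 48 h priming. For that kind of question, you would use the longer priming.

Your experiment ends with lysed dendritic cells, and your report concerns one early transcript. You are inferring no T cell phenotype, and waiting 48 h would take you far past the peak you want to compare.

Use both lots at the same concentration on each donor's cells, and harvest the unstimulated wells alongside them. Treat the RNA with DNase and include controls without reverse transcriptase, since the gene has no introns. Normalize to stable reference genes and compare fold induction within each donor. Go ahead with the 2 h harvest.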